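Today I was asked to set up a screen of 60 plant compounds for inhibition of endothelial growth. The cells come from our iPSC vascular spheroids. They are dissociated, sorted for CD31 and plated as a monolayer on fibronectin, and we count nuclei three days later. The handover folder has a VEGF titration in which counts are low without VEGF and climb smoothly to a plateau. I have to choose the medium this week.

The word "spheroids" makes me stop and consider whether one medium will do. When stem cell spheroids differentiate intact in a gel, they build networks without added growth factors, probably by supplying their own. VEGF and FGF2 then mainly shift growth from internal assembly toward outward sprouting, and drug responses can differ sharply. That kind of culture needs screening with and without the factors.

My cells, though, have been sorted and plated flat. They have no spheroid to assemble within and no mural cells developing beside them, and the titration shows that their growth depends on the VEGF we add. The ordinary design fits.

I will fit the curve and choose one dose on its upper slope, where there is a good signal and room for it to fall. Every compound will go into that medium. Each plate will have vehicle wells and a few wells without VEGF to mark the baseline. Percent inhibition will be 100 × (vehicle − compound)/(vehicle − baseline), and I will retest the hits as dilution series.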